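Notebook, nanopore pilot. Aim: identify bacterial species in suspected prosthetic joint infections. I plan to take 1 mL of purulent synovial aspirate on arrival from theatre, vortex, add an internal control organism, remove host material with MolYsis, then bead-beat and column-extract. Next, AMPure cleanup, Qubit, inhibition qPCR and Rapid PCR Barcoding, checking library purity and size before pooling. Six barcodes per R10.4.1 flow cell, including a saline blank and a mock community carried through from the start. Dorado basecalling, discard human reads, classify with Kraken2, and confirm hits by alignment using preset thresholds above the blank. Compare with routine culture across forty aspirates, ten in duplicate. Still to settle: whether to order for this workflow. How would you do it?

In a purulent aspirate, bacterial DNA can sit in free cells, in clumps, inside neutrophils or loose in the fluid. MolYsis lyses human cells, digests exposed DNA and pellets what remains, so intact bacteria released from neutrophils should stay with us. Loose DNA is lost, and fragile or antibiotic-damaged organisms may go with it. That could cost sensitivity, but skipping depletion would probably bury a small bacterial signal under human reads. Processing on arrival avoids freeze-thaw damage, and the culture comparison will help show whether the trade is acceptable.

Next we have to recover a pellet from viscous material and break it open. Poor pelleting could lose cells, but the internal control goes in beforehand and should expose gross losses in the real sample, although it cannot mimic every pathogen. Bead-beating deals with tough staphylococcal and Cutibacterium walls, and the mock community should reveal serious extraction bias.

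The extract could then be too dilute, too sheared or too inhibitory to make a library. Rapid PCR Barcoding suits low inputs, so a low Qubit reading after depletion need not mean failure. It does need reasonably long templates, but the library size check should flag excessive shearing, while cleanup and inhibition qPCR cover carryover.

Finally, reads could acquire the wrong identity through reagent contamination, barcode leakage from the mock or confusion between related species. The full-process blank, preset thresholds and confirmatory alignment address those routes reasonably well. With two controls per flow cell, four places remain, so fifty preparations need about thirteen runs.

I would order for this workflow and run it as planned. I am fairly confident it is a sound pilot, since its main failure points already have checks. The remaining risk is missing scarce or damaged organisms, so we would read a negative as no bacteria detected after depletion, without taking it to exclude infection.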